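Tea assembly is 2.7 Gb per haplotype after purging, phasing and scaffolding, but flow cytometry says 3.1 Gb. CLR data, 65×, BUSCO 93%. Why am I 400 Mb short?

Most likely the assembly has lost repetitive sequence through purging and collapse, with some error in the flow estimate on top. Good tea assemblies come in at around 2.9 to 3.1 Gb, so I suspect part of the gap is real, although 2.7 Gb is still a usable assembly.

I'd suspect overpurging first. Tea is roughly 80% repeats, and purging tools can mistake related repeats and true duplications for haplotigs. The quickest check is to compare total length and BUSCO at each stage, making sure your 2.7 Gb includes unplaced contigs. If purging cost you more than a point or two of complete BUSCOs, or removed contigs that have full read depth and no counterpart in the retained set, rerun purge_dups with cutoffs set by hand from the depth histogram. Expect peaks near 32× and 65× if your coverage is per haploid genome. Omitting -e from get_seqs also allows removal from inside contigs, so check that you used it.

Next comes repeat collapse, because noisy CLR reads struggle to separate young retrotransposons, satellites and rDNA. Map the reads to one haplotype, keep primary alignments, and look for windows well above the main depth peak. Summing their excess depth relative to that peak estimates the missing length, once you exclude organelle sequence. More CLR won't recover much of it.

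If you phased with FALCON-Phase, it may account for a smaller share, because it trims haplotigs to their aligned span and can discard haplotype-specific ends. Losses vary, so compare total minced length with the combined input, allowing for unplaced haplotigs. If much is missing, edit the placement script to report each haplotig's start as zero and its end as its full length, then rerun. Check retention with Merqury on both phases together if you have short reads, though this won't prove the ends are correctly placed.

Finally, flow cytometry can be off by 5 to 10%, and tea polyphenols interfere with staining. If you have Illumina reads from this plant, get an independent estimate with GenomeScope, raising the maximum k-mer count to a million or more so that repeats are included. Otherwise, repeat the measurement on young leaves with propidium iodide, PVP and an internal standard chopped alongside.

If purging and phasing are clean and depth explains the gap, report both sizes and carry on, polishing first if the missing BUSCOs reflect residual indels. If you need the repeats themselves, reassemble with about 20× HiFi per haplotype and your phasing data.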